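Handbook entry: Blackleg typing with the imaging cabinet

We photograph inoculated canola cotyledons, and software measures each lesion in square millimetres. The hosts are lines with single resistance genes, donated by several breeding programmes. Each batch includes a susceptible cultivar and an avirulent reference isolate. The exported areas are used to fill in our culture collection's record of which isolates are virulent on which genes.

Confirm large lesions on a host known to express the gene strongly before recording virulence.

1. Check each donated line with several avirulent isolates and a virulent one. Some backgrounds weaken resistance so much that avirulent isolates make nearly full-sized lesions. Others stay small on the same line, so one reference can miss the fault.
2. Mark large lesions on weak or unchecked lines as undetermined. The camera measures damage accurately but cannot identify why resistance failed.
3. Retest those isolates with the same gene in a strong background, such as a validated Topas introgression line. This is the decisive step, because it separates host weakness from isolate virulence.
4. Include the parent lacking the gene, and image about 32 lesions on eight seedlings at 10 and 14 days. Repeat if the parent is not fully diseased, because poor inoculum can mimic resistance.
5. Derive area cutoffs for each gene from the controls, since visual score thresholds do not transfer directly. Record virulence for areas approaching the parent's, and avirulence for clear restriction.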